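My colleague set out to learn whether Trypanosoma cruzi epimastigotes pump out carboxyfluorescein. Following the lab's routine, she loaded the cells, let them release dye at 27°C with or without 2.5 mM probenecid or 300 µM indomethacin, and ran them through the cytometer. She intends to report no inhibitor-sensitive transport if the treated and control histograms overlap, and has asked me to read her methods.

Overlap under these conditions would not justify that conclusion. My chief concern is that she carried the growth temperature into the assay. At 27°C these inhibitors may shift only a small minority of cells even when properly dosed, whereas at 37°C she could hope to shift around half. Faster export from warm controls is the likely reason, though loading may change too.

She should repeat the work at 37°C and retain a simultaneous 27°C set to represent the insect host. Her doses are also too low. I would titrate around 7.5 mM probenecid and 600 µM indomethacin, and add 200 µM MK-571, the strongest and most ABCC-selective option. Each belongs in both the 30-minute loading and the 30-minute efflux. An hour beforehand in 40 mM azide, with treated cells and controls kept in glucose-free PBS, would test the need for energy.

Each temperature needs its own gate at the matched control's 95th percentile, with control positives subtracted. She should also save freshly loaded aliquots and confirm survival at 37°C. The benefit of warming is not established across strains, and her paired sets will show whether it holds for hers.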